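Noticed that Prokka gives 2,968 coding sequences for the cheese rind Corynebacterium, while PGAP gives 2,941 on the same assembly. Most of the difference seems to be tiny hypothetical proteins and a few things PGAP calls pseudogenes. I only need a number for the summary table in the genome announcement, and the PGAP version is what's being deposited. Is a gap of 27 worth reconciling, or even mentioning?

No, it isn't worth reconciling or mentioning. A gap of 27 is under 1%, and you've already found the usual explanation: the pipelines treat short ORFs differently, and Prokka often counts pieces of broken genes that PGAP labels as pseudogenes. Use the PGAP number so that the table matches the public record.

When you fill in the table:

- Take the counts from the final GenBank record, since NCBI's run can differ from a local one and RefSeq may reannotate it later.
- Check whether 2,941 is "CDSs (total)" or "CDSs (with protein)", and use the latter if your row says protein-coding genes.
- Give the PGAP version in the methods, and leave Prokka out unless a reported analysis used it.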